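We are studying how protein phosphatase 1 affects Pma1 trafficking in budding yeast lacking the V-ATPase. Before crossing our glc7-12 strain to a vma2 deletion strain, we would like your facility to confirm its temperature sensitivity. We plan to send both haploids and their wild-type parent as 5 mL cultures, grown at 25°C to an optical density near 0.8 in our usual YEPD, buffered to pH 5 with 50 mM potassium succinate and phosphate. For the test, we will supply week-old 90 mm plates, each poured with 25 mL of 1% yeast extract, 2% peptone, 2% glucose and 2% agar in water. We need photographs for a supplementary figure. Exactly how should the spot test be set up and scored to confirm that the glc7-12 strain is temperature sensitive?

What does an ordinary spot test need in order to work? I need a medium on which the mutant grows when cool and which does not rescue it when warm.

Could the buffer rescue it? Salt or osmotic support can relieve some glc7 defects, so I would hesitate over plates containing added potassium. But these plates are plain YEPD. The buffer is only in the cultures, and the little carried in a diluted spot will disperse into 25 mL of agar.

Does the unbuffered agar then spoil the vma2 control? That strain prefers pH 5 and fails near pH 7.5, but plain YEPD is mildly acidic, so I expect slower growth rather than none. In any case, my verdict rests on comparing glc7-12 with its parent.

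Are the cultures or plates too old? No, the cells should still be growing actively at a permissive temperature, and week-old plates of this depth should take spots well.

How would I set it up, then? I would use the standard test on the supplied plates. I would adjust all three cultures to an optical density of 0.2 in sterile water, make four successive tenfold dilutions, and spot 5 µL of all five suspensions, with every strain on each plate. Once the spots dried, I would incubate duplicate plates inverted at 25°C and 37°C, photographing them at 48 and 72 hours with identical lighting and exposure.

What would I count as confirmation? I would record the most dilute spot showing growth for each strain. The parent should grow well at both temperatures, while glc7-12 should be within about one dilution of it at 25°C and fall at least two or three dilutions behind at 37°C on both duplicates. I expect little or no growth beyond its first spot at 37°C, and I am quite confident this test will settle it.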